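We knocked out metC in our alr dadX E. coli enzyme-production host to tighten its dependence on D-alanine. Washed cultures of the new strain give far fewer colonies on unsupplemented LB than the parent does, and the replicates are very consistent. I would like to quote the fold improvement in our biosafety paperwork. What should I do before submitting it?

Repeat the comparison with osmotic protection, where that improvement may vanish. LB can miss most escapees, probably because their weak walls rupture.

Combine equal volumes of separately autoclaved 75 g/L brain-heart infusion with 20 g/L agar and 200 g/L sucrose with 10 mM magnesium sulfate. Plate both strains on this and LB, adding 200 µg/mL D-alanine only for viable counts. Once counts plateau, confirm colonies on the selective medium that produced them. Report escapees per viable cell and the fold improvement, with confidence intervals, for each medium. Base your paperwork on the higher frequency.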